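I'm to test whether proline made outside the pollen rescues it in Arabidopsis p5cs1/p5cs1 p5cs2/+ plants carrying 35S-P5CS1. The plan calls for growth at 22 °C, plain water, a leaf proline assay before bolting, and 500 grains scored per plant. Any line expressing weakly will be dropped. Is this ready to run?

My only evidence of supply comes weeks before the outcome. If a supply lapses in between, a negative result says nothing about what it could have done.

That can happen with this construct. Around flowering, expression and proline can sink to mutant levels, apparently through silencing. I would be biased toward "no rescue", and the rule about weak lines could empty my trays.

So the watering has to change. For unknown reasons, mild salt can bring floral proline back without evident extra harm to pollen. I'll give 100 mM NaCl twice weekly from the onset of flowering until we finish, however good the leaves look. Wild type, untransformed mutant and transgenics will each have salted and unsalted trays, and I'll confirm that salted wild-type pollen stays normal.

The evidence is thin, so I'll assay three inflorescence samples per group. Before I interpret pollen formed under treatment, salted transgenics must have clearly more proline than salted mutants, and nearly as much as unstressed wild type.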